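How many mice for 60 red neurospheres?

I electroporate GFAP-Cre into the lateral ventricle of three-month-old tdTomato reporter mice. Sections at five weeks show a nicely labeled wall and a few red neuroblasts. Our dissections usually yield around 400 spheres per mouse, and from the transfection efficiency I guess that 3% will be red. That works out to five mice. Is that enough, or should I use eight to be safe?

Sections like yours arise because plasmid in the ventricle enters the cells lining it. Most labeled cells lie in the ependymal layer and express FoxJ1, despite the GFAP promoter. The labeled population produces a few neuroblasts, but in culture it gives only clusters that stall at 5-10 cells and largely disappear within a month. Expect your usual sphere yield with essentially none red, even after an eight-week chase.

Switch to GFAP-CreERT2 reporter mice given tamoxifen, bearing in mind that deeper astrocytes will be labeled too. Start with about three. Choose a size cutoff beforehand, count only spheres above it, and passage red ones to verify that they renew. With that red fraction, p, you need 60 / (p × 400) mice, rounded up.

The evidence comes from small groups and one protocol in young adults, and rare late contributions are possible. To check your own setup, culture about three electroporated mice alongside, verifying delivery in sections from parallel animals. Zero red spheres among N puts the 95% upper bound near 3/N, ignoring differences between mice, and means you should change methods.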